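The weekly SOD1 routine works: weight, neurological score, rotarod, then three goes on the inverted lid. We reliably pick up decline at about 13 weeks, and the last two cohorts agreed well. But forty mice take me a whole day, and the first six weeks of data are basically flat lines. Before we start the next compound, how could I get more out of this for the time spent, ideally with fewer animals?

I'd cut most of the early testing and analyze each mouse's whole trajectory. That saves time straight away, while the saving in animals will probably be modest. Assuming these are high-copy G93A mice, I would do the following.

1. Replace the six flat weeks with rotarod training and one solid baseline before dosing. Resume weekly testing at 11 weeks, after a refresher run, so you have two points before decline. Keep weekly weights and welfare checks, since peak weight is a cheap marker of onset.

2. Try the cuts on your last two cohorts first. Recalculate using only the first lid trial, then the best of two, and see whether onset or variability changes. If lid and rotarod tell the same story, keep the less variable one weekly and drop or thin the other.

3. Stop lid trials once a mouse reaches the cutoff. If you score the best of three, this loses nothing. Run other mice during the rest periods.

4. Choose one primary outcome, such as rate of motor decline, and use a mixed model with baseline, sex and litter. Decide beforehand how to score mice that reach the humane endpoint, since omitting them flatters their group.

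5. Estimate group size by simulating your smallest worthwhile effect, perhaps a one-week delay, in the existing data. Split same-sex littermates across treatments and check transgene copy number, because a mouse that has lost copies can look like a responder.

If survival is the claim, you will still need around 20 to 24 per group. The easiest saving then is to test two compounds against one concurrent vehicle group, which uses a quarter fewer mice than two separate studies.

For an earlier signal, compound muscle action potentials fall well before visible weakness, but they need equipment and anesthesia. I'd add them only if the compound is meant to preserve innervation.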